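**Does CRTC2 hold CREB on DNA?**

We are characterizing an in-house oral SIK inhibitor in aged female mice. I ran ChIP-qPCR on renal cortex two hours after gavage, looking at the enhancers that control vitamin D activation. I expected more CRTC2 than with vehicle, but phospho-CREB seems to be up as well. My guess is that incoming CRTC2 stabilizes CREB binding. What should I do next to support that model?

Measure serum parathyroid hormone (PTH) and FGF23 from 30 minutes to 24 hours, including your harvest, and repeat the ChIP with a structurally unrelated inhibitor. Your compound may raise PTH, which drives CREB phosphorylation without any need for stabilization. YKL-05-099 can raise PTH and give hormone-sized phospho-CREB binding, while SK-124 can recruit CRTC2 with neither effect. Labs disagree about the PTH rise, so check yours.

If the second drug recruits CRTC2 but leaves PTH and phospho-CREB flat, while yours raises both, secondary PTH signaling is likelier. Confirm that by blocking the PTH receptor.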